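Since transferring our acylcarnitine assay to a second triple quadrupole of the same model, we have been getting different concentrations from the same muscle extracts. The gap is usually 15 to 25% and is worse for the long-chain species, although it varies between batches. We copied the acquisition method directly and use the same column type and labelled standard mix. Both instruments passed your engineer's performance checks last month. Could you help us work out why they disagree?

The likeliest cause is that the two sources suffer different ion suppression, which your labelled mix doesn't fully correct. Long-chain acylcarnitines elute near muscle phospholipids and often share a standard with a different retention time. Small differences in plumbing, column age or probe position change that overlap, and performance checks with clean solutions won't reveal it.

To separate the causes, run a solvent standard and one pooled extract, neat and diluted fivefold, on both instruments on the same day. Use shared mobile phases, inject in triplicate and follow with blanks. Process everything with one method, checking that standard assignments, concentrations and curve weighting match.

If the solvent standards agree and the extract gap shrinks on dilution, suppression is likely, especially if species with their own labelled analogue agree best. Monitor the m/z 184 to 184 transition with high in-source fragmentation to locate the phospholipids. Then dilute the extracts or adjust the gradient, extend the wash and add matched long-chain standards. Swapping the columns will show whether the problem follows the column.

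If the solvent standards disagree too, suspect different relative responses, since copied voltages don't always perform identically. Optimise collision energy and source settings on each instrument, and give each its own multipoint calibration. Labelled standards don't guarantee a stable slope either, so plot slopes and QCs against time to see whether yours drift. If they do, run a curve per plate and use the nearest acceptable one on that instrument. If only the tallest peaks disagree, suspect saturation and inject less.

If everything agrees when freshly prepared, look at handling. Long-chain species can adsorb or precipitate while extracts wait for the second instrument, which would also explain the variation between batches. Reinject after 24 hours to check, then use as much organic solvent as peak shape allows, with matching vials and waiting times. Peaks in the blanks call for a stronger needle wash.

Until 20 to 30 extracts agree within your limits across three batches, keep each study on one instrument and avoid a fixed correction factor. If the gap persists, send us the comparison's raw files, both methods and the tune reports.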